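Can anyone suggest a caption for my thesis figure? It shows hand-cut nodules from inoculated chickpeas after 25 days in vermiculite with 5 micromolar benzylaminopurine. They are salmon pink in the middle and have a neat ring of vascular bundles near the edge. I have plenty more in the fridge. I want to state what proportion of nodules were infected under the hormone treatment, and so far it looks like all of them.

Your photograph cannot support that claim yet. Cytokinin alone can give chickpea rhizobia-free pseudonodules that develop the same pink middle and outer bundles. Pick structures at random, including pink ones, section their centres, and stain with 0.05% toluidine blue (pH 4.4). Report the proportion whose central cells are large and dark purple inside. Those with only smaller, unstained interiors through several sections are uninfected, whatever their walls look like. This effect is not widely documented, so compare uninoculated hormone-treated roots and inoculated solvent-treated roots of the same age.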